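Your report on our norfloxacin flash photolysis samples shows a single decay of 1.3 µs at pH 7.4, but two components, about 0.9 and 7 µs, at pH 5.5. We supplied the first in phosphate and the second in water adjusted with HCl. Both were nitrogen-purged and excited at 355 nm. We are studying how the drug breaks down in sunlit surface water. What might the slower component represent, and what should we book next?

Our best guess is a longer-lived norfloxacin triplet. The drug is mainly cationic at pH 5.5 and zwitterionic at 7.4, so the two components may reflect different protonation states. However, phosphate quenches fluoroquinolone triplets, so the buffer could explain the difference as much as pH. Buffer also speeds proton exchange, which might merge two decays into one, though that needs checking for norfloxacin by varying phosphate at fixed pH. A radical or other photoproduct is the next possibility.

Book transient spectra at pH 5.5 and 7.4, each with and without phosphate, under nitrogen and air, using fresh, absorbance-matched aliquots. Similar spectra and strong oxygen quenching would support triplets, while a distinct, oxygen-insensitive band would suggest another intermediate.

For your environmental question, add solar-simulator irradiation with LC-MS in aerated water from your site, including a dark control. Prioritise this if funds are tight, because it measures breakdown rates and products directly.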